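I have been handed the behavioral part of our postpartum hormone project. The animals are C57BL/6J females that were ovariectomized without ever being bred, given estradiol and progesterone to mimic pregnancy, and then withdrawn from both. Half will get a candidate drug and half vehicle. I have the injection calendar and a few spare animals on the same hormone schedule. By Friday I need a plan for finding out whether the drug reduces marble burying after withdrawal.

The word postpartum makes me stop and consider whether the controls will bury enough. A nursing dam with her pups beside her covers next to nothing, in her own cage or a new one, and a drug cannot visibly lower that. With real mothers I would need to move the litter out of earshot.

These mice have never been bred, however. They have no litters and are not nursing, so that source of suppression is absent. I can use our ordinary adult procedure.

First, I will run the spare animals without drug to estimate the mean and SD, as I would for any new model. I will then decide on the smallest reduction worth detecting and use 16 × (SD / difference)² mice per group for roughly 80% power. If the difference I care about equals one SD, that means about 16 in each group.

Next, I will randomize the mice to drug or vehicle, fixing the day after withdrawal, the time of day and the interval from dosing to testing. Each mouse will spend 30 minutes alone in a cage with 5 cm of sawdust. I will then lay out 20 marbles and give her 20 minutes. A colleague who does not know the groups will count the marbles that are at least two-thirds hidden.

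I also need rotarod and activity measurements at the same interval after dosing, because a drowsy mouse will bury less whatever the drug does to anxiety or repetitive behavior.

Finally, I will compare the two means and give a confidence interval for the difference. I will describe the outcome as burying after hormone withdrawal, since it will not tell me what dose works in lactating animals. The usual protocol can go into Friday's plan unchanged.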